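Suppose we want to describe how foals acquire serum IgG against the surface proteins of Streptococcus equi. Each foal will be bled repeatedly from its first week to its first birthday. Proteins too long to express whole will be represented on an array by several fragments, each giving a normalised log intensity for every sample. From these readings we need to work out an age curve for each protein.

The customary score is the brightest fragment, but it discards any change that takes place below the top signal. We can see what to do instead by following how the readings arise.

Each fragment captures the antibodies that recognise its own region, so fragments of one protein need not share a brightness or a time course. Call their log signals x₁, …, xₖ. Let the first hold a high, constant value H, while the other k − 1 start at L and rise by d, remaining below H.

The maximum is H at the start and H at the end, so its change is zero. The same fragment wins at both ages, which means that watching for a switch in the winner gives no warning.

The mean starts at [H + (k − 1)L]/k and ends at [H + (k − 1)(L + d)]/k. Subtraction gives a change of d(k − 1)/k. If only one of the weaker fragments rises, the change is just d/k. With four fragments, the mean therefore retains three quarters of the rise in the first case and a quarter in the second. Averaging can leave a real response looking almost flat.

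If all the fragments instead rise by d, both scores rise by d. The right summary thus depends on the separate trajectories, which neither score reveals.

A steady dominant region above changing fragments is known for pneumococcal ZmpB in heavily colonised human infants. Whether foals show it has to be checked, as follows.

1. Plot each fragment's normalised log signal against age before combining anything.
2. Where the curves are parallel, use the maximum or the mean. For a mean, include all fragments, the same ones at every age.
3. Where only one fragment responds, report that fragment.
4. Where the brightest holds steady while others change, publish separate curves for the dominant region and the remaining fragments.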